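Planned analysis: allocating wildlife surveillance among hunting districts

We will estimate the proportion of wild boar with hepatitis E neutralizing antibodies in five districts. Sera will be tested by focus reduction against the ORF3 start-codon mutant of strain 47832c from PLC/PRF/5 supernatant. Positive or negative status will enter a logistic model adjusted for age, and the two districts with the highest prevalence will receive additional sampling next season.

Serum status will be assigned using stripped virus only. This mutant leaves PLC/PRF/5 cells with a quasi-envelope that shields it from anti-capsid antibodies. Untreated stock therefore misclassifies neutralizing sera as negative, which would depress prevalence and obscure differences between districts.

Clarified supernatant will receive sodium deoxycholate to 1% for 2 hours at 37°C, followed by ultrafiltration at a 50,000 molecular weight cutoff. All sera will be titrated against the same infectious dose of treated virus. We will fit the model to those classifications and allocate sampling to the two highest-ranking districts.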